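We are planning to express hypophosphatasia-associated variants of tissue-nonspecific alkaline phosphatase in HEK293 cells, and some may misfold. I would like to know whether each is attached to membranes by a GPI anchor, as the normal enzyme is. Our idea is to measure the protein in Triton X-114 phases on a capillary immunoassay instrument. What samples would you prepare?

Start by digesting the native detergent phase with and without phosphatidylinositol-specific phospholipase C (PIPLC), then repartition, following an endogenous anchored control. Some anchored prion mutants stay partly aqueous in N2a cells, so check your variants before trusting their distribution. Release establishes an anchor without denaturation.

If only the control shifts, or a large aqueous pool matters, try 3 M guanidine hydrochloride on the unresolved material. Dilute with fresh Triton X-114, separate, discard the aqueous phase and redilute before digesting, because digestion fails at about 0.5 M guanidine. Leave resistant material undecided, and report whatever PIPLC releases as anchored.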